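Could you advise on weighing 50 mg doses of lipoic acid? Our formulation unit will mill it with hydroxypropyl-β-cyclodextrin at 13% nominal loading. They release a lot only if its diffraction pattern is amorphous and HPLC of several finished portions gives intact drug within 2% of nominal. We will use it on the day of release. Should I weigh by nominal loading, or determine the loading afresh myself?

Weigh by nominal loading. Your plan does resemble a risky one, in which a processed material is trusted because several related tests approve it. Calorimetry, diffraction and infrared spectra can all suggest complexation when milling has cost about 40% of the lipoic acid, since each responds to the loss of crystals.

That trap requires every check to be blind to missing drug. Your unit's chromatography measures the intact molecule, after milling, in the very lot you will use. A depleted lot would never reach you, and same-day use leaves no storage period to account for.

Nominal loading is adequate with that support, so a second determination is unnecessary. Divide 50 mg by 0.13, and weigh about 385 mg of powder for each dose.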